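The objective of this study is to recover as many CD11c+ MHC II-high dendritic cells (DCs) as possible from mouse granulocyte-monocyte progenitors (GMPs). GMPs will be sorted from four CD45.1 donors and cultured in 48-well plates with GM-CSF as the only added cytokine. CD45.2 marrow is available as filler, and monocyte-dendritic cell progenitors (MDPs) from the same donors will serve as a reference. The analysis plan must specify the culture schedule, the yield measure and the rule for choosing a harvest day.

GMP cultures will be planned for 21 days. Their DCs peak after the second week, whereas MDP-derived DCs peak by about day 7. The conventional harvest at days 6–9 would therefore be one to two weeks early for our main objective. Although GMPs are committed progenitors, they appear to pass through several intermediate stages, and seeding more cells is not expected to shorten the wait.

1. We will seed 750 progenitors and 50,000 filler cells per well, with separate wells for each donor and counting day.
2. Every three to four days, half the medium will be replaced with fresh GM-CSF medium.
3. On days 7, 14, 17 and 21, we will collect floating and loosely attached cells by gentle pipetting alone, leaving adherent macrophages behind. Scarce DCs in GMP wells on day 7 will not count as failure.
4. Yield will be calculated as live cells × CD45.1+ fraction × DC fraction among CD45.1+ cells. The day with the highest mean yield will be selected, since percentages can rise while numbers fall.
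5. Production cultures will be harvested on that day. Until counts are available, we will reserve days 16–21 for GMPs and day 7 for MDPs.
6. We will sort live CD45.1+ CD11c+ MHC II-high cells, excluding macrophage-like cells and MHC II-intermediate precursors.
7. We will stain for CD32b after confirming that our CD16/32 block does not mask it. Late GMP-derived DCs should be mostly positive and early MDP-derived DCs mostly negative.

Origin will be assigned by the seeded population and congenic marker, because MDP-derived DCs also express CD32b by day 21. Any comparison of the two peak harvests will be reported as confounded by culture age.

The expected timing rests on work from one laboratory using conditioned medium, so our own counts will determine the final date.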